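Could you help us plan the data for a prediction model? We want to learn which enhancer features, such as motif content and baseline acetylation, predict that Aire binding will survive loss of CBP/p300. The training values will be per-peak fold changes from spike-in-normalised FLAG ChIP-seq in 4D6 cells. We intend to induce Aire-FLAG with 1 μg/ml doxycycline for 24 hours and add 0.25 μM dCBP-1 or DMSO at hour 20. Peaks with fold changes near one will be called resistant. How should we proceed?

Secure the meaning of "resistant" first, because the model will inherit it. Your fold changes can reflect Aire supply as well as binding, and spike-in scaling leaves supply uncorrected. Inducible Gal4DBD-CTT, which carries Aire's tail, increases slightly in 4D6 cells under 24 hours of dCBP-1 or A-485. Your shorter treatment may increase Aire-FLAG. If so, some weakened sites could look resistant, though that consequence is still conjecture.

1. Pilot your exact timings in triplicate at equal doxycycline, and quantify Aire by immunoblot in whole-cell SDS lysates and nuclear fractions.
2. Verify CBP/p300 depletion in those samples, and rely on the whole-cell signal to identify a genuine increase.
3. Keep your doses if Aire is equal. Otherwise, adjust the degrader arm until it is, beginning at 0.55 μg/ml against the control's 1 μg/ml if Aire is high.
4. Generate the ChIP libraries at the verified doses.

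Calculate fold changes from those libraries alone, and train the model on them.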